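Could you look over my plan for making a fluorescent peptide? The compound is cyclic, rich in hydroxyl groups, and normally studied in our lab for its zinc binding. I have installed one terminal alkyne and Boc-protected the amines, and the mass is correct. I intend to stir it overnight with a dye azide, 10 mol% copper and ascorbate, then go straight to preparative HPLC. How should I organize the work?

Going straight to HPLC assumes there will be a conjugate, but you could recover only starting material. A zinc binder may also capture copper, and Boc leaves its hydroxyls and amides available. Include a copper ligand in your first attempt.

Dissolve the peptide at 8 mM in DMF under argon with two equivalents of azide. Add copper(I) iodide premixed with 2,2′-bipyridine, then sodium ascorbate. My starting guesses are 0.2, 0.2 and 0.4 equivalents. Run LC-MS after two hours at room temperature, warming to 60°C if conversion lags. Book the column once you see alkyne giving way to a dye-absorbing peak with the partners' combined mass.

Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA. Deprotect in concentrated HCl and isopropanol (1:3) for two hours at room temperature, then repurify.

The evidence is limited and labs report mixed outcomes, so test your own system. Couple the azide to a simple alkyne with and without peptide. Inhibition by peptide suggests trapping, whereas two failures suggest bad reagents or oxygen.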